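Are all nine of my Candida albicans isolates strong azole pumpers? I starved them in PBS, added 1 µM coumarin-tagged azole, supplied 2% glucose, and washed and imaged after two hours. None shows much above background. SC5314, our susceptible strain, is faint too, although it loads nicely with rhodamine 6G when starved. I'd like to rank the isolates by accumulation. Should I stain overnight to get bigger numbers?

Your faint SC5314 means you can't rank anything yet. The likely culprit is the buffer. Rhodamine loads in PBS, but coumarin azoles can give no visible labeling there, and neither adding nor omitting glucose fixes it.

Put overnight cultures into fresh YPAD at 1:50, give them two hours of shaking at 30 °C, then add 1 µM probe to that same medium for two more. Wash and mount in PBS. Look for endoplasmic reticulum staining in SC5314 before trusting any dark isolate, and use the least probe that shows it clearly. Growth is the presumed requirement, though evidence is limited, so carry a PBS tube along to see for yourself.

Don't stain overnight. The tagged azole remains active and can eventually promote its own entry, probably through membrane damage. Do a time course, with a weaker enantiomer if available, and measure before any sharp climb.

Then rank by mean cell signal minus background, averaged over independent repeats. Confirm suspected pumpers by glucose-triggered rhodamine loss, and get MICs before calling any resistant.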